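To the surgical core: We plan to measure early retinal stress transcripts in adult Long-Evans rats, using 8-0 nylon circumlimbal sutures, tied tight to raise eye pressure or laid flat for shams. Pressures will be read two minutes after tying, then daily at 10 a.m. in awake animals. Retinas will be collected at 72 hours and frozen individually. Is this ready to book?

Reply: Daily pressure rhythms are the usual concern, but your fixed reading time covers them.

I also considered that your controls keep wearing a device. Anything left in place can come to imitate the treatment and narrow the difference between groups. Flat loops can do this, apparently by tightening, so shams kept for weeks need visible gaps above the conjunctiva and weekly pressures judged against a preset rule.

That drift takes time, however. Pressure starts out normal and reaches hypertensive levels over three to five weeks, whereas your retinas will be in the freezer on day three. Flat shams suit this schedule, so book the surgery as written.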